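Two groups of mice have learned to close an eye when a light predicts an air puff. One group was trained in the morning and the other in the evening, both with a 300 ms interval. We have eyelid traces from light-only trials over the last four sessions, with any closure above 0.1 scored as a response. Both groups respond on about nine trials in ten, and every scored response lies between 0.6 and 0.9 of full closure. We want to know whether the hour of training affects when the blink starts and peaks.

A latency enters the data whenever the eyelid crosses the threshold. That can happen because the mouse makes a learned blink, timed to the expected puff, or because it makes a small movement at a random moment. The right analysis follows from how these two sources mix.

First, let f be the fraction of detections that are random, R their mean latency, and T the mean latency of learned blinks. Then:

`observed mean = (1 − f) × T + f × R = T + f × (R − T)`

Second, subtract one group's mean from the other's:

`observed difference = (T1 − T2) + f1 × (R − T1) − f2 × (R − T2)`

Third, ask when the extra terms matter. A poor learner makes fewer real blinks, so its f is larger, and both onset and peak are pulled toward R, usually near the middle of the search window. Even identical true timing then gives a difference of (f1 − f2) × (R − T). Because random movements are small, groups that learn unequally call for a plot of amplitude against latency and for trial amplitude in the main model.

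Fourth, consider f here. The morning and evening mice respond equally often, and no scored closure is below 0.6. Small movements are absent from the detections, so both fractions are effectively zero and the observed difference reduces to T1 − T2. The ordinary comparison is right.

Finally, carry it out. Take all scored light-only trials with a stable baseline, measure onset and peak in a window extending past 300 ms, and fit each separately:

`latency ~ group + factor(session) + (1|mouse) + (1|mouse:session)`

The random effects account for repeated trials within animals and sessions. Report both timing differences with confidence intervals, alongside response frequency and size.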